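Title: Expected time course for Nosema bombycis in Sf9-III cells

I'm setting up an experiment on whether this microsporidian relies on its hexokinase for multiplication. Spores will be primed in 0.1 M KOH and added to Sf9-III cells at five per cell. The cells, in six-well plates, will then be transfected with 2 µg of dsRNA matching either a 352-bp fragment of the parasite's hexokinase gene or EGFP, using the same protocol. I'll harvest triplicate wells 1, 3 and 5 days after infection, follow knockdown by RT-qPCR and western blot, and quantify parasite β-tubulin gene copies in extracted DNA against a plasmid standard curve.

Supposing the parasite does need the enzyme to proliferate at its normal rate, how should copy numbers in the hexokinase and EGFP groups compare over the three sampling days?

I picture a primed spore reaching the medium, firing its polar tube within minutes and delivering its sporoplasm into a cell. Other spores miss or never fire, and any that remain in the well still contribute β-tubulin copies. The successful parasite spends much of the first day settling in and beginning to divide. Meanwhile, the dsRNA must enter the host cell, reach the parasite and deplete the transcript, and existing enzyme must decay. On day 1, I am therefore mostly counting inoculum.

Could that background hide the effect later? It would have to rival the newly made genomes throughout the experiment. In a productive infection, meronts divide repeatedly over the next few days, so it should soften the day 3 difference and matter much less by day 5.

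The host cell experiences infection followed by transfection, and a sick host would support fewer parasites. However, the EGFP group receives the same handling and RNA dose. Specific silencing of moth hexokinase would require near-identical stretches of about 21 bases, which are unlikely between such divergent genes and easily excluded by alignment. I don't expect either to explain a difference.

I also wonder whether the parasite is still silenced at harvest. By day 5, the dsRNA is being degraded and diluted, and some parasites are entering new cells. Their growth rate may recover, but copy number is cumulative, so missed divisions still show unless the controls reach a plateau. The RT-qPCR and western blot will show how long suppression lasts.

Given effective knockdown, I expect similar copy numbers on day 1, fewer in the hexokinase group by day 3, and probably the largest absolute gap on day 5. The EGFP group should climb substantially, while the hexokinase group climbs more slowly. I would not expect a fall below the starting level, because silencing is partial and does not remove existing genomes.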